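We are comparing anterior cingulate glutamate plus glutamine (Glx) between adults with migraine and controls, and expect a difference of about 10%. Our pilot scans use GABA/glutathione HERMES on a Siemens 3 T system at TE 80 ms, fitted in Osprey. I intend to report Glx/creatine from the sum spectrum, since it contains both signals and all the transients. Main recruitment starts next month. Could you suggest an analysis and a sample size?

Add short-TE PRESS in the same voxel and make it your primary Glx measure. The sum looks efficient, but the GABA difference spectrum also uses every transient. In the adult cingulate, expect between-subject coefficients of variation (CV = SD/mean) of roughly 7% for PRESS, 15% for the difference and 20–25% for the sum. Sum Glx may also depend on linewidth.

The sum tends to read about a third below PRESS, and the difference about a quarter above. These biases change with Glx level, and both estimates preserve people's ranking poorly, so neither rescaling nor tissue correction reliably helps.

1. If PRESS will not fit into the session, declare Glx exploratory. Prespecify the difference estimate, with the sum as a sensitivity analysis, and never pool them. A smaller CV does not prove accuracy.
2. While still blinded, calculate each measure's CV and correlation with linewidth, separately for each region and scanner. Extra spread in the same people suggests noise. Inspect frequency drift, which changes Glx co-editing in the difference spectrum.
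3. Adjust the migraine comparison for linewidth, and for scanner if you use several. Check whether spectral quality differs between groups.
4. Recruit about 16 × (CV/d)² people per group for 80% power at two-sided α = 0.05, where d is the expected percentage difference. With d = 10, a CV of 15% requires 36, whereas 25% requires 100.
5. Once you have paired scans, calculate a consistency intraclass correlation with PRESS and a Spearman correlation controlling for linewidth. Regress the paired percentage difference on the pair mean, where a slope suggests proportional bias. Require consistency above about 0.75 before substituting.

These expectations lack ground truth or repeat scans behind them, and other labs report mixed results. Different software or basis sets could even reverse the biases, so start by checking the CV ordering in your pilot.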